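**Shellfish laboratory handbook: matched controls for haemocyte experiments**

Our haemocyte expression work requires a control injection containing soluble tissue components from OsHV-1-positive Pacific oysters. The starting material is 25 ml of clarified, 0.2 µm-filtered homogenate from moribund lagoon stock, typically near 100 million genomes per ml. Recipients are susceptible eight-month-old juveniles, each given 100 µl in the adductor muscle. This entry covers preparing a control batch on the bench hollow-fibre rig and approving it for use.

1. Fit the 500 kDa module. Whatever pore size implies, 750 kDa can leak around 5% of this virus.
2. Multiply the permeate's qPCR concentration by 0.1 ml, because dose determines the risk. Such leakage would deliver half a million genomes, potentially as lethal as untreated homogenate.
3. Compare survival after permeate, feed and seawater injections, because even 500 kDa is only lightly validated.
4. Approve the batch only if feed kills and permeate matches seawater. Otherwise withhold it, and refilter and retest any lethal permeate, since it would infect your controls.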